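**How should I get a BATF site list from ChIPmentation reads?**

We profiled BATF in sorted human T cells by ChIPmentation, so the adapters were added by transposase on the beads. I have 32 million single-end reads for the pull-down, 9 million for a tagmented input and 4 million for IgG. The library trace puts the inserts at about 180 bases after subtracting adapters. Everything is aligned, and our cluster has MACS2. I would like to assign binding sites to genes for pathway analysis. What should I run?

**Best answer**

Call peaks three ways, with input, with IgG and with no control, and inspect the differences before choosing.

It is tempting to assume a control only removes false peaks, but it can also add them. MACS2 tests coverage against the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. Without a control, the local rate comes from the surrounding 10 kb of your ChIP. With one, it comes from the control. Thin libraries like yours may underestimate the ChIP background, letting noise become significant.

1. Fix the fragment length at your measured value, since a poor automatic estimate can itself inflate the count: `macs2 callpeak -t batf.bam -c input.bam -g 2.7e9 --nomodel --extsize 180 -q 0.05 -n with_input`.
2. Repeat with IgG and then without `-c`, changing nothing else but the output name. Remove blacklisted regions from all lists.
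3. Compare counts and overlaps. Be suspicious if a control raises the count severalfold.
4. Rerun at `-q 0.01`, and separately at `-g 2.45e9`. Big swings mean many calls are borderline.
5. Examine shared peaks and each run's unique peaks separately. Compare summit coverage with flanking ChIP coverage, and AP-1 motif frequency with that in random regions matched for length and GC content. This step matters most, because strong shared peaks can make a noisy list look healthy.
6. If a control mostly adds flat, motif-poor peaks, take the no-control list and drop sites with an obvious matching pileup in the control. If it mostly removes artifacts or adds convincing peaks, keep it.

Before assigning genes, confirm that established BATF targets remain, and report every run's count.

The evidence for this problem is narrow, and the mechanism is likely rather than proven, so let your own comparison decide. A good input still matters for broad marks and amplified genomes.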